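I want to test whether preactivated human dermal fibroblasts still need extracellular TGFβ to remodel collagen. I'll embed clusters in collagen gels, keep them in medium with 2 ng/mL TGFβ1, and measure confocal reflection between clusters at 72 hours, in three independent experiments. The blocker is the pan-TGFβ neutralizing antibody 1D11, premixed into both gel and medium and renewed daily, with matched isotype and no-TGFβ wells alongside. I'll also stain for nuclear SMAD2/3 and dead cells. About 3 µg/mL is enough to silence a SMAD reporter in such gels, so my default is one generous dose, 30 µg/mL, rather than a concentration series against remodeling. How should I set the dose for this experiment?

The question is whether remodeling requires extracellular TGFβ, so the dose must block signaling as completely as possible without harming the cells. A concentration series would measure potency, and is needed here only if a single dose would leave the result ambiguous.

The first risk is insufficient antibody. At about 150 kDa, 30 µg/mL IgG is 200 nM, while 2 ng/mL of the 25 kDa TGFβ1 dimer is 0.08 nM. This is a 2,500-fold molar excess, and ten times the dose that silences the reporter in such gels. Even if the fibroblasts supplied ten times more active ligand than is added, the excess would remain above 200-fold, and 1D11 covers all three isoforms. Premixing removes the initial diffusion delay, and daily renewal counters depletion.

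The second risk is local escape. Contractile fibroblasts can activate latent TGFβ close to their receptors, where an antibody may compete poorly, particularly inside clusters. The reporter result argues against substantial escape, and the planned nuclear SMAD2/3 stain tests for it in the clusters themselves. Adding lower doses would not help with this.

The third risk is that a generous dose reduces remodeling nonspecifically. The matched isotype controls for the immunoglobulin load, and the dead-cell stain would reveal toxicity. The no-TGFβ wells also distinguish withdrawal of the added ligand from neutralization of the cells' own supply, so stronger inhibition by 1D11 than by withdrawal would have a straightforward interpretation.

Either main outcome is therefore readable at one dose. Reduced remodeling relative to isotype, with viable cells and suppressed nuclear SMAD2/3, would support a continuing requirement for extracellular TGFβ. Preserved remodeling despite suppressed nuclear SMAD2/3 would indicate that preactivated cells can remodel collagen for 72 hours with little or no such signaling. Neither conclusion depends on knowing the half-maximal dose.

Use the single dose of 30 µg/mL, premixed into gel and medium and renewed daily, and run the three experiments as planned.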